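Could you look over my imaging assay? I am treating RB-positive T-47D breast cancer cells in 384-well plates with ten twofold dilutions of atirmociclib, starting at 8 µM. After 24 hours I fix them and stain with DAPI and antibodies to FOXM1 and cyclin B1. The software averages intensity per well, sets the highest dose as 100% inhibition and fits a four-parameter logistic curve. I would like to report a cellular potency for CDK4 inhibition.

Your 8 µM wells define complete inhibition, yet they may be brighter than your middle doses. Both markers are low in G1 and high in G2/M. If the drug reaches CDK1 or CDK2, cells can stop late in the cycle and stain strongly without dividing. That would distort both your normalization and your fitted potency.

1. Collect Ki values across the CDK family, ideally from one platform. For atirmociclib, work with about 1 nM for CDK4, 25 nM for CDK6 and CDK9, 190 nM for CDK2 and 330 nM for CDK1.

2. Compare them with your doses using IC50 = Ki × (1 + [ATP]/Km). An illustrative ATP/Km ratio of 10 puts CDK2 near 2 µM and CDK1 near 4 µM. Serum binding and the true ratios will shift these figures, but your top two or three doses are in question.

3. Expect a fall, a minimum and a partial recovery. Normalize to vehicle and plot replicates for each marker with no monotonic constraint. The markers may turn at different doses, or one may not turn.

4. Build DNA-content histograms from integrated nuclear DAPI intensity. Add phospho-RB wells and a sister plate for counting over several days. G1 accumulation with reduced phospho-RB supports the intended action. Brighter markers with more 4N cells and blocked growth suggest other targets, whereas resumed growth suggests escape or lost exposure.

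5. Run an RB-deficient line and a more selective inhibitor. Flag any dose with substantial activity in the absence of RB. The comparator should give sustained suppression and G1 arrest in T-47D.

6. Fit potency over the lower range that passes these checks, adding lower dilutions if you lack an upper plateau. Show the high doses separately.

The link to other CDKs rests on correlation, and the kinase responsible is unknown. Set the cutoff from your own plates, since it can move with cell line and exposure time.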